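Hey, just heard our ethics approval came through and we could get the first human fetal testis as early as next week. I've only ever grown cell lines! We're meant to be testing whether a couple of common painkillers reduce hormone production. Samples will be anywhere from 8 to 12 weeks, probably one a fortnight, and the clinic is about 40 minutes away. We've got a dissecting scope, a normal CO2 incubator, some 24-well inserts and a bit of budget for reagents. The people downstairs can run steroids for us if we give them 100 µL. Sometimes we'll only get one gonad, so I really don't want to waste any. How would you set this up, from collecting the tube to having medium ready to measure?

I'd culture fragments on your inserts, with each donor as its own control. Practise on fetal rodent testes first.

1. Transport in cold medium, record age and maternal painkiller use, and plate promptly.
2. Remove the mesonephros, save it for SRY testing, and cut pieces under 1 mm³.
3. Place one per insert, barely moist, over 400 µL phenol red-free DMEM/F12 with insulin-transferrin-selenium and antibiotics (37 °C, 5% CO2). Keep hCG to separate wells, as it can mask ketoconazole's suppression of testosterone.
4. Collect a 24-hour baseline.
5. Add vehicle, 10 µM painkiller or 1 µM ketoconazole (positive control; 10 µM can disrupt cords), all with 0.1% DMSO, ideally in triplicate. With one small gonad, test one drug in duplicate.
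6. Replace medium daily for three days, freezing 120 µL aliquots at −80 °C, then fix the tissue.

Normalise testosterone to each well's baseline, then to vehicle.

Masking varies between labs, and serum-free cultures may need hCG, so first run vehicle and ketoconazole with and without 0.1 IU/mL. Include it only if needed and suppression persists.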